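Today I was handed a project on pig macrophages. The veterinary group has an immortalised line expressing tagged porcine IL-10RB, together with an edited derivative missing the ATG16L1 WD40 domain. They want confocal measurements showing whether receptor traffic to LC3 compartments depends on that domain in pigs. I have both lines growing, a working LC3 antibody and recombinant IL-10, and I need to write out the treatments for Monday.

I will give bafilomycin A1 first, at 75–100 nM for one to two hours, and keep it in during 30 minutes with 50 ng/ml IL-10. Cytokine by itself would probably yield two nearly blank results, since fleeting contacts seldom appear in fixed cells. I hesitated because this drug suppresses certain WD40-dependent pathways, but IL-10RB overlap with LC3 is revealed by it and still depends on the domain. I cannot assume pigs behave identically, so I will compare LC3-positive vesicle fractions at a few exposure times before committing.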